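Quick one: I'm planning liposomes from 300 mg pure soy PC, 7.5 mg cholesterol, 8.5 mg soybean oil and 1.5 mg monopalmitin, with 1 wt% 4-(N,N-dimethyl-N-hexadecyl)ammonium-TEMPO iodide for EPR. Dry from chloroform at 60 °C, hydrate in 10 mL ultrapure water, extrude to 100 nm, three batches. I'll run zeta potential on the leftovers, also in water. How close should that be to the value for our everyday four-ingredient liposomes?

Zeta potential responds to net surface charge, and your four everyday ingredients supply almost none. PC is zwitterionic and the others are neutral, so those liposomes usually read near zero to modestly negative because of trace anionic impurities. The spin probe, however, is a permanently charged quaternary ammonium surfactant whose hexadecyl chain anchors it in the bilayer.

Is 1 wt% enough to matter? It is about 3.2 mg, or 6 µmol, against roughly 420 µmol of lipid. That makes about 1.4 mol%, or one positive charge per 50 nm². In physiological salt this would contribute only a few millivolts. In ultrapure water, screening comes mainly from the probe's own iodide, at most about 0.6 mM, so the same charge gives a surface potential of roughly 50 mV. Iodide binding and fatty acid impurities will offset some of it, but are unlikely to cancel it with pure PC.

Expect the leftovers to read clearly positive, roughly +20 to +50 mV and tens of millivolts above your everyday liposomes. To get the everyday value, make a probe-free batch by the same procedure. Measure both in the same dilute electrolyte, such as 1 mM NaCl, if you want to quantify the probe's contribution.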